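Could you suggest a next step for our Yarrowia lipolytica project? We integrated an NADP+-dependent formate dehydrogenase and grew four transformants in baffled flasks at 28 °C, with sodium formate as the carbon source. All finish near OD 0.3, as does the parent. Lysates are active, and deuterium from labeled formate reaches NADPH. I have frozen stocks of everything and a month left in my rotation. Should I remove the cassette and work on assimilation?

Keep it until you have compared the strains under antioxidant protection. Your labeling shows that NADPH is made, but says nothing about its cost. Formate inhibits complex IV, and the enzyme may add enough oxidative damage to erase its own advantage.

Set up parent and transformants with either 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock, or acetone alone. Use at least three clones per strain, include carbon-free flasks, and passage repeatedly.

Divide the engineered-to-parent OD ratio with antioxidant by the same ratio without it, estimating uncertainty on logs. Look for a value convincingly above one, with treated transformants also outgrowing the treated parent.

The evidence is narrow and other groups' findings vary, so measure reactive oxygen species yourself with 20 µM dichlorofluorescin diacetate for 30 minutes, normalized to OD. A persistently high signal leaves the question open. Turn to assimilation if it was never elevated or falls without a growth gain.

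If growth is rescued, confirm with a six-hour preculture in 10 µM menadione, then overexpress cytosolic superoxide dismutase alongside your cassette.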